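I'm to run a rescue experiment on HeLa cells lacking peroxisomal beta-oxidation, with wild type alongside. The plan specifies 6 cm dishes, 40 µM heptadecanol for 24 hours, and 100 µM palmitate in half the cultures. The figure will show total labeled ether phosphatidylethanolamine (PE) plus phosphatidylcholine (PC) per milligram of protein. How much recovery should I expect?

Each bar will hold two kinds of molecule, and unless they move in step, the stronger response gets muted. I know this from antibodies that bind both singly and doubly phosphorylated protein: a drug turns one form into the other, and the blot can look untouched.

Here palmitate brings the mutant's ether PE nearly back to normal while its PC stays put, so the bar will understate the fold recovery. Wild-type PC drops markedly, for reasons still unclear, so some of the closing gap won't be recovery at all.

I'll plot the classes separately, adding dishes without heptadecanol for background subtraction. Rescue will mean a rise in the mutant's PE(O-39:7), set against both untreated and supplemented wild type. PC(O-37:4) gets its own secondary panel.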